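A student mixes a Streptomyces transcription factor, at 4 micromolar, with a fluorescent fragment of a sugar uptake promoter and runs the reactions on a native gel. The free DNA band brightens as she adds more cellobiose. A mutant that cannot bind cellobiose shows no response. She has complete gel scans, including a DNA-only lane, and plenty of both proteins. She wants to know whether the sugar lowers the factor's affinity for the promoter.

**Question 1. Do the brighter band and the unresponsive mutant establish release?**

No. DNA missing from the free band may be in a soluble complex or in a nonspecific protein-DNA precipitate. If cellobiose prevents precipitation, free DNA rises with dose even when affinity barely changes. Both release and improved solubility require the sugar to bind, so the mutant would be unresponsive either way.

**Question 2. How should she use gels to distinguish these explanations?**

She should first titrate protein against both the promoter and unrelated DNA of similar length. If both vanish or lodge in the wells without discrete bands, aggregation is likely.

The essential step is to find the source of the extra free DNA. With equal probe input, she measures free probe (F), discrete complex (C), well signal (W) and smear (S). She divides each by the total in the DNA-only lane, since using each lane's own total would conceal precipitate left in the tube. The missing fraction is 1 − F − C − W − S.

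If C falls as F rises, release is plausible. If C holds steady while well or missing signal falls, she should suspect solubilization.

**Question 3. What must she measure before claiming weaker binding?**

She should prepare protein alone and protein with DNA, each with and without cellobiose, and repeat the set with the mutant. Besides looking for cloudiness and pellets, she should compare signal in the liquid before and after centrifugation, because dilute aggregates can be invisible.

She then needs full titrations in cleared solution, for example by microscale thermophoresis, with no sugar, saturating cellobiose and a nonbinding analogue. If spinning removes much material, her nominal concentrations are wrong, and she must lower the protein or adjust salt or detergent.

Binding is weakened only if Kd(with cellobiose)/Kd(without) rises clearly beyond both replicate uncertainty and the analogue's effect. An unchanged Kd would still allow regulation in cells through other sites or partner proteins.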